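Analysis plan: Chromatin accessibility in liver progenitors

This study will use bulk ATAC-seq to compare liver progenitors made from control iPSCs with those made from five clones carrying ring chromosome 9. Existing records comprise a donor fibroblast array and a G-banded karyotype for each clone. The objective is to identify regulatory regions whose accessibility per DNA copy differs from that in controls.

Dosage will be measured by SNP array for every clone, using DNA from the harvest that supplies its nuclei. Existing records cannot establish it, because rings from stable fibroblasts can lose or duplicate large segments in iPSCs while remaining visible in all metaphases. An unrecognized loss would resemble closed chromatin.

Segment log2 ratios (L), calibrated against regions of known dosage, will be converted using C = 2 × 2^L. Peak counts will be modeled with an offset of log(C/2), without rounding C. The matched array will override banding, and samples lacking one will be reported as provisional.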